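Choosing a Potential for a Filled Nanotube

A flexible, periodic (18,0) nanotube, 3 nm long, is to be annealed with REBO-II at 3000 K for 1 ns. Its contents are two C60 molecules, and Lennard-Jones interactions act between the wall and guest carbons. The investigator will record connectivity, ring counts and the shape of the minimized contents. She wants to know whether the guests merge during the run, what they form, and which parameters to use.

The guests are C60, so the cell contains no hydrogen. The choice of parameters follows from how the trajectory is generated.

REBO-II forces derive from a sum over neighboring atoms, E = Σ[V_R(r) − b·V_A(r)], where V_R is repulsion, V_A is attraction and b is bond order. Grouping pairs by element gives E = E_CC + E_CH + E_HH.

With hydrocarbon guests, E_CH holds hydrogen tightly enough to obstruct fusion over a nanosecond. One then raises the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹, stopping there so that enough edge hydrogen survives to keep a ribbon flat.

Here E_CH and E_HH are zero in every configuration. Changing that exponent therefore changes no force, and scanning it would reveal nothing.

She should proceed with standard REBO-II: heat, hold, minimize, and identify merging from bonds between the original cages, repeating from several starting arrangements. A closed capsule would be a reasonable product of pure carbon and needs no correction. If the cages remain separate, that shows only that they did not merge within the simulated time.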